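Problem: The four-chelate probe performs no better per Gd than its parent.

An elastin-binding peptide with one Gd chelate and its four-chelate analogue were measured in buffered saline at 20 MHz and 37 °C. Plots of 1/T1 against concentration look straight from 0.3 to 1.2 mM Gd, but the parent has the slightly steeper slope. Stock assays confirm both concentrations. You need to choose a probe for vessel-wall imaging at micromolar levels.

Possible cause: The parent may self-associate at these concentrations. Assemblies tumble slowly, which can roughly double r1 and reverse the ranking per Gd. A narrow series can still look linear.

Remedy:

1. Prepare both probes at 0.02, 0.05, 0.1, 0.25, 0.5, 1, 1.5 and 2.5 mM Gd, if soluble.
2. Replicate the buffer and lowest concentrations. An inaccurate blank produces a spurious trend proportional to 1/c.
3. Work out r1 = [1/T1(c) − 1/T1(buffer)]/c tube by tube, using seconds and mM, and plot it with error bars on a logarithmic concentration axis.
4. Keep the slope if r1 holds steady. If it increases, report the curve and use the dilute plateau. Lacking a plateau, regard the lowest reliable value as a probable upper bound.
5. Multiply the analogue's dilute value by four to compare per molecule.

Confirmation and limits: The association explanation rests on indirect evidence from few probes. Measure concentrated parent across field strengths, where a hump near 40 MHz would support it. Buffer results do not establish target-bound relaxivity or contrast in the vessel wall.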